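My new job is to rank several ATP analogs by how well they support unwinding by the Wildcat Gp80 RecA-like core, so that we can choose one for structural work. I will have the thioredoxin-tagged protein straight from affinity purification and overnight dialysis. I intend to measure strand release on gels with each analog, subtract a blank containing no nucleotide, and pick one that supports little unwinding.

Each band will reflect whatever the protein does unaided as well as the effect of my analog. At this stage of purification the core unwinds without added ATP, and adding ATP can even slow it. An analog that supports nothing could therefore give a strong band, while ATP itself could score below the blank. Subtraction will not rescue the ranking, because I cannot assume the two activities add together.

Further dialysis makes this core require ATP, most likely by removing nucleotide that came through the column with it. That has to come first. I will redialyze against fresh buffer and watch for A260/A280 to move from around 1 to around 0.6. There is no fixed duration, and the ratio cannot certify that the protein is clean, so the assay will decide. I will confirm the protein on 12% SDS-PAGE and test it with and without 4 mM ATP.

Once it unwinds only with ATP, I will rank all the analogs using that batch and note the extended dialysis in the methods.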